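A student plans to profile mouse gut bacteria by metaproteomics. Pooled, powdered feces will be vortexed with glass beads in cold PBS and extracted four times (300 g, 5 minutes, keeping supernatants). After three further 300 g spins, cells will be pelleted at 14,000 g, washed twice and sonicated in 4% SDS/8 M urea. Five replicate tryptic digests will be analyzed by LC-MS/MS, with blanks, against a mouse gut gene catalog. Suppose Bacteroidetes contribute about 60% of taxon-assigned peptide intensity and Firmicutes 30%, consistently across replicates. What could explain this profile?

The profile could reflect real Bacteroidetes dominance, preferential recovery of their cells, or both, and this design cannot separate those explanations.

Bacteroidetes are often abundant in mice, so 60% is plausible. But what went out with the 300 g pellets? Free bacteria barely sediment in five minutes at that force, whereas clumps and cells attached to food particles do, including many fiber-degrading Firmicutes. Vortexing and repeated extraction release some, but firmly attached cells are still discarded. The bias need not be extreme to matter: if the two phyla began with equal protein, recovering Firmicutes half as efficiently would produce the entire 2:1 ratio. Incomplete lysis of their thick walls would push in the same direction.

Agreement among replicates shows precision, since all five share the same pool and preparation bias. Blanks cannot reveal lost cells either.

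The student should report the percentages as shares of peptide signal in the enriched fraction. Before extending them to the fecal community, the student should analyze unfractionated feces and the discarded pellets, using the same thorough lysis for every fraction.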